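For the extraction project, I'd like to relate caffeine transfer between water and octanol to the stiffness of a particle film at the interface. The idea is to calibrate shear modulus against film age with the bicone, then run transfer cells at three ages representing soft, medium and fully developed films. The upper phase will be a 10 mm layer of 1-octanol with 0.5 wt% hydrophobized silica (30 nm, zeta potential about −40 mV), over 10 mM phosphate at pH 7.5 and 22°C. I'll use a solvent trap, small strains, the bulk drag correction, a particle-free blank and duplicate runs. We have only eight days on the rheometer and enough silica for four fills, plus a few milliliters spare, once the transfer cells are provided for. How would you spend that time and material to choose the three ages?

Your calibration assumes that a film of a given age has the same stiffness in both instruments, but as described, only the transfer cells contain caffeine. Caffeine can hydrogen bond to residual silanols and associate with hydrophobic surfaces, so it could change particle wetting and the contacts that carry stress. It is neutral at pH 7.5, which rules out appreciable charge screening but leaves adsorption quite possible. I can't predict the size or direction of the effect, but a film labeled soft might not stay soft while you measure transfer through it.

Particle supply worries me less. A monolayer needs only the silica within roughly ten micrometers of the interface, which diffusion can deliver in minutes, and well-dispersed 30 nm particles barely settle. But will they stay dispersed, and will they attach? Octanol absorbs several percent water, which could aggregate the silica, and anything that sinks lands on the interface. That interface is probably negative, like your particles. You could therefore record days of rising modulus from sediment with no adsorbed film beneath it. The blank would miss this, and presaturation could hasten it.

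Spend the spare milliliters on those two questions first. Compare settling in dry octanol, wet octanol and dry octanol over buffer for a full run's duration, using the cell's depth and wall material. With the remainder, see whether the particles lower pendant drop tension relative to the blank.

I would commit fills only if tension falls and the suspension stays stable long enough to give three distinct moduli. Two fills would then locate the ages within that window, and the others would repeat them with caffeine present. If you find haze and unchanged tension instead, report probable sedimentation and reformulate, because ages chosen from that curve could simply represent deposit thickness.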